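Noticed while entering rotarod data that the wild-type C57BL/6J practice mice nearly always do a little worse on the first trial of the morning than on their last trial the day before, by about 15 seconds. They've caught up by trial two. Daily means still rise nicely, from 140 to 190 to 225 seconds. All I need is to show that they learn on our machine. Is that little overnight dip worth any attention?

No, that dip is normal, and your mice are clearly learning. It's usually called warm-up decrement, a brief loss of performance after a break while the animal settles back into the task. Catching up by trial two shows that they've retained the skill, and a rise from 140 to 190 to 225 seconds is just what you'd hope for from C57BL/6J mice.

Keep the first trials in your daily means and carry on with the same routine, including the time of day, room acclimation and rest between trials. There's no need to add a warm-up run, which would only make later sessions harder to compare with these.

To show learning, calculate each mouse's mean for each day, then plot the individual lines with the group mean over them, so people can see that the improvement is shared across animals. If you need a statistic, use a repeated-measures ANOVA with day as the factor and the mouse as the unit. That figure, with the rod settings noted underneath, is all you need to show that the task works on your machine.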